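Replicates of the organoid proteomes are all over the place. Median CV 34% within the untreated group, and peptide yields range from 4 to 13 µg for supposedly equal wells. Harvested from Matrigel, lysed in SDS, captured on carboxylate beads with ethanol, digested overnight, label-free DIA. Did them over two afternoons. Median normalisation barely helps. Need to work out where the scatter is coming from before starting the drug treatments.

My best bet is variable Matrigel carryover, which inflates yield and distorts normalisation. Unequal organoid mass comes next, then bead losses.

Check the existing data first by plotting each sample's signal share from laminin-111, nidogen-1 and collagen IV against yield, searching with mouse sequences included. If they rise together, harvest in cold Cell Recovery Solution for 30 to 60 minutes and wash three times in cold PBS. If matrix is low and constant, pool two or three wells per replicate. Clustering by afternoon on PCA suggests handling, so keep final ethanol identical (at least 50%) and shear DNA before binding.

Before dosing, process four aliquots of one lysate and inject one digest three times. I'd expect CVs below about 15% and 10%, respectively. Then use equal, BCA-measured inputs and spread treatments across days.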